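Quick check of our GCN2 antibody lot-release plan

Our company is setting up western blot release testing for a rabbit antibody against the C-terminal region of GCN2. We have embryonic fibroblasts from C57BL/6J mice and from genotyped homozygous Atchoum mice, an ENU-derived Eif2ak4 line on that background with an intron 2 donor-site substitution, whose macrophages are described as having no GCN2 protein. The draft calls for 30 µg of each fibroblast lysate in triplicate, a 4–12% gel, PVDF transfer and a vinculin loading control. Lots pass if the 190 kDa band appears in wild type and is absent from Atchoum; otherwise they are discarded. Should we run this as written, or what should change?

The rule throws away any lot that gives a band in the mutant lane, so a lot rides on what those cells make. Knockout validation gets its force from cells that cannot produce the epitope. Here I have a single substitution at a splice donor near the start of a long gene, with all the C-terminal coding sequence intact.

A damaged donor can allow some normal splicing, activate a cryptic site or cause skipping of one or more exons. An in-frame product, or one initiated downstream, would still carry the epitope. Losing even a hundred residues removes only about 11 kDa from 190, which I wouldn't count on resolving near the top of a 4–12% gel. A mutant protein could therefore be functionally dead and still look like the forbidden band.

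Does the macrophage description settle this? It gives me neither the antibody's epitope nor the detection limit, and splicing, transcript decay and protein stability can differ in fibroblasts. Genotyping confirms only the substitution. I don't know that these cells make residual GCN2, but if they do, the most sensitive lots would fail while weaker ones passed. Nor could the antibody under test tell me whether such a band was residual target or cross-reactivity.

The rest looks sound. Fibroblasts express GCN2, 30 µg is a reasonable load, and triplicates are adequate. Poor transfer of a large protein would reveal itself in the wild-type lane, while vinculin, at roughly 120 kDa, is well separated and suitable for loading.

I would change the negative control before using this for release. Replace Atchoum with C57BL/6J fibroblasts carrying a sequence-confirmed deletion of the epitope-coding region in every Eif2ak4 copy, and keep the blot conditions and pass rule. Residual protein in Atchoum fibroblasts is unproven, but I think it plausible enough that the draft risks discarding good lots.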